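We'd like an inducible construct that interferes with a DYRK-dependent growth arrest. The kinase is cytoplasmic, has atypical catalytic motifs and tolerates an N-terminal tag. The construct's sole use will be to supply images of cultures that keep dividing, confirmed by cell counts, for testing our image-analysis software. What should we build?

A disabled enzyme raises the question of how disabled it really is, since small alterations can leave plenty of function. In a divergent DYRK, the usual β3 lysine-to-alanine mutant can remain about half active while being strongly dominant negative. Anyone using it to represent zero catalysis risks a false conclusion, and needs to assay a mutant panel.

Your software test makes no claim about catalysis, though. A dividing culture serves equally well whatever the mutant's activity, and a less active mutant might not suppress arrest at all.

Build the ordinary lysine mutant, induce it before triggering arrest, and collect images from the cultures that your counts show are still dividing.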